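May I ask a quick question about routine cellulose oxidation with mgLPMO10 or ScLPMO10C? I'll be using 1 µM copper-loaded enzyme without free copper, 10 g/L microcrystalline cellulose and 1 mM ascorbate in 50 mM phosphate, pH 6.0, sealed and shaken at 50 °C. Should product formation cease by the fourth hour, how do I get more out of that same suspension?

Give it another 1 µM enzyme at four hours, with no ascorbate, and keep it shaking at 50 °C for 20 hours. In your conditions, both proteins stop working while the suspension still has cellulose and reducing power to offer. That is why the tempting fix, more ascorbate, won't restart anything. Adding 1 mM along with the new protein leaves you with less product than protein alone, most markedly for ScLPMO10C. Your yield won't necessarily double, but production will resume. Set aside a second enzyme aliquot and make it your only addition.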